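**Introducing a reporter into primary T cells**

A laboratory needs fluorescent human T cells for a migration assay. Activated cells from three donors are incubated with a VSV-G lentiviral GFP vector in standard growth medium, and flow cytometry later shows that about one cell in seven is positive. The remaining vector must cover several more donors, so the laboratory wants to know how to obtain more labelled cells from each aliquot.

Before spending more vector, try thickening the medium. Ordinary medium has a viscosity near 0.8 centipoise (cP), and extra vector gives diminishing returns. In NK cells receiving baboon-envelope (BaEV) vectors, working at 3 cP increases transduction severalfold. T cells appear to benefit with either BaEV or VSV-G, but that evidence is preliminary, so begin with a pilot.

Prepare 3% methylcellulose, roughly 56 kDa, in basal medium. Time dilutions of 0.1–0.8% through a capillary viscometer at 37°C and calculate:

Viscosity (cP) ≈ 0.69 × sample time / water time.

Interpolate log viscosity against concentration to locate 3 cP. Add enough stock to reach that concentration in the complete mixture, including cells and vector. Leave out commercial enhancers, incubate for 24 hours, and wash with warm medium.

Split each donor's cells between ordinary medium and several viscosities around the target, since excessive thickening can reduce the gain. Count viable fluorescent cells about nine days later, when carried-over GFP has faded, and confirm that they still migrate normally.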